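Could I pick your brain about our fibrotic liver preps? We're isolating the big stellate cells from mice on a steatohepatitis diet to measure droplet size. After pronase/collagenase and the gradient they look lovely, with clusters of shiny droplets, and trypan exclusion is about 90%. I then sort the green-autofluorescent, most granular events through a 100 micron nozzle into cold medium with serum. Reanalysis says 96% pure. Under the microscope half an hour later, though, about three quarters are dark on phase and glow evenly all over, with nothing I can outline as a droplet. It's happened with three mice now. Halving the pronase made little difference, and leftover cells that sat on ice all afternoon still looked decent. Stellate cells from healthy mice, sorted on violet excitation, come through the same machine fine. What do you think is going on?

My best bet is that taking the most granular events is the problem. Green is a good signal for these enlarged cells, whose droplets fluoresce green as well as blue, but those with the highest side scatter mostly emerge dark and evenly glowing. Intact ones are commoner at medium scatter. Your 96% purity only means the events fall in that gate again, which opaque cells do too.

Whether they were already dying or the sort ruptures them is uncertain. The 10% that take up trypan could fill a narrow gate, as could macrophages and hepatocyte remnants. Your healthy preps don't exclude sorting damage, because both the cells and the gate differ. Digestion and waiting time look unlikely, given the pronase test and your leftovers on ice.

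You can check with one prep. Add DRAQ7 and anti-CD45, and see what lies in your usual gate before sorting. Then plot log green against linear side scatter, since a log axis compresses the bands. Read scatter from the 561 nm laser if possible, to avoid any contribution from droplet fluorescence. Sort live, CD45-negative cells greener than both healthy cells and the dim population into medium and high scatter tubes. Score 100 to 200 from each by phase, fluorescence and trypan, immediately and at 30 minutes, beside unsorted cells. If cells that went in alive come out dark, that points to sorting damage.

For the next real run, put the ceiling where opaque cells begin to dominate and collect the medium band. Expect only about half to be intact, so sort two to three times what you need, plus handling losses, and measure intact ones the same day. A 130 micron nozzle at about 10 to 12 psi and a low flow rate may also help. Collect into a well-filled, serum-coated tube, check that the stream hits liquid, and let the cells settle onto glass without a spin.

For droplet size, though, I'd seriously consider skipping the sorter, since losing the most granular cells could bias your result even if the survivors looked good. Image the gradient fraction directly, after CD45 bead depletion if needed, and identify stellate cells by their rapidly fading retinoid fluorescence. Take that image first, then measure droplets with BODIPY 493/503, treating your healthy controls identically. I wouldn't use measurements from the three affected sorts.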